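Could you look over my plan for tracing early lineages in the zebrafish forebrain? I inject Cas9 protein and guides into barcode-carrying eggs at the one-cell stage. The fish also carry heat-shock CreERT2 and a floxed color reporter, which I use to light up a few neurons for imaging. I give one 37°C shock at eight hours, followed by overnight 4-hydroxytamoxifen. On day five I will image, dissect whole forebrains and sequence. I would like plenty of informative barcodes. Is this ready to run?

Yes, and you can keep the single shock. Heating becomes a bottleneck for barcodes when heat-shock CreERT2 has to unlock Cas9. In those lines, each burst of recombinase apparently converts few cells, so high editing calls for an early shock plus 16 short thermocycler pulses in continuous drug. Your Cas9 goes in as active protein and starts cutting hours before you apply heat. Extra pulses would mainly color more neurons and make them harder to tell apart.

I would proceed as follows.

1. Inject a pilot clutch, keeping some uninjected siblings as an unedited reference.
2. Shock and treat as you proposed, then wash and raise the embryos at 28.5°C.
3. Amplify barcodes from a few individuals and look for shifted bands.
4. Image and sequence on day five, noting survival, the edited fraction and the number of distinct alleles per fish.

If editing is weak, check guide activity, protein quality and injection volume. When building trees, treat edits that recur across fish cautiously, since identical changes can arise independently.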